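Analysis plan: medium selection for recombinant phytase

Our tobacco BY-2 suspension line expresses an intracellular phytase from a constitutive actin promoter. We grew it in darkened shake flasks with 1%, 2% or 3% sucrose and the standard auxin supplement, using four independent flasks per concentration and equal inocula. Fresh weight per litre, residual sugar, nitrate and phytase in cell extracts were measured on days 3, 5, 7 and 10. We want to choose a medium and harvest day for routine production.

Added sugar is a concern in illuminated Physcomitrella expressing a protein from the actin5 promoter, where 1% can cost most of the product within three weeks. That moss can live by photosynthesis, so sugar can simply be left out. Our cells are dark-grown BY-2, which do not photosynthesise and depend on supplied sugar for carbon and energy. We will therefore keep sucrose and analyse this as an ordinary concentration series.

1. Convert assay readings to phytase concentrations using the standard curve. Repeat any that fall outside its range at a suitable dilution.
2. Correct for dilution, multiply by extract volume and divide by the mass of cells extracted to obtain product per gram of fresh weight.
3. Multiply that value by grams of fresh weight per litre for the same flask and day. This total yield per litre is the primary outcome, because content alone could favour a medium that supports very few cells.
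4. Average any technical replicates within each flask. Plot every flask over time, together with the mean and confidence interval for each concentration.
5. Fit a model with sucrose concentration, day and their interaction as categorical fixed effects and flask as a random effect. Inspect the residuals, and use log yield if the spread increases with the mean.
6. Plot residual sugar and nitrate beside yield to see whether a plateau or decline coincides with nutrient exhaustion.
7. Select the concentration and day with the highest total yield. If the leading options cannot be distinguished, prefer the shorter or cheaper process. If yield is still climbing on day 10, extend sampling in the next run.
8. Confirm the choice in at least three fresh cultures from a separate inoculum, grown through to the selected harvest day.

If 3% sucrose gives the highest confirmed yield, we will adopt it. A sugar-free arm is unnecessary, as it would only starve these cells.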